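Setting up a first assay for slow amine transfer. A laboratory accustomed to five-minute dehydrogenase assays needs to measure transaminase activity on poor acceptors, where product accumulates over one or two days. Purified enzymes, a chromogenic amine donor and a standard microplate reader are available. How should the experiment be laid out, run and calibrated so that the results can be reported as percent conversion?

Run it as a sealed time course, and calibrate against independently measured conversions. Suspended pigment makes readings unreliable, but nitrophenylethylamine's red product can be collected on the seal as a transparent, measurable layer.

- Start with 200 µL containing 5 mM acceptor, 10 mM donor, 0.2 mM PLP and 0.5 mg/mL enzyme in HEPES or phosphate, pH 7.5.
- Use triplicates, with no-enzyme and no-acceptor blanks and a good acceptor such as pyruvate as a positive control. Fill the outer wells with water.
- With nitrophenylethylamine, seal with clear adhesive PCR film and shake upside down at 600 rpm and 30 °C. Turn upright at 0, 6, 24 and 48 hours and read at 440 nm through the same film, averaging several positions per well.
- With other donors, use a foil-sealed plate per time point. Spin briefly before opening, and try two volumes of DMSO to dissolve any pigment.
- Make standards by reacting 0 to 1 mM good acceptor to completion, confirming this by HPLC, and processing them identically. Check that they stay linear and stable through 48 hours. If samples exceed this range, use less acceptor.

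Subtract the background, convert absorbance to concentration, divide by the starting acceptor concentration and multiply by 100. Check several real samples by HPLC, because color reports donor turnover and its yield can vary with acceptor. Without that check, report apparent conversion, always stating time and enzyme loading.

If a reaction stalls, add pyruvate to a spare well after the final reading. Fresh color shows the enzyme is still active.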